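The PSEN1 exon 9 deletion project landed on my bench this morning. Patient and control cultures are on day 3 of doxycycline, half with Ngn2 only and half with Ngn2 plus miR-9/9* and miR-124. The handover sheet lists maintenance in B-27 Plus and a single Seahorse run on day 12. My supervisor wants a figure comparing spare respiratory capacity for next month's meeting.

That leaves me two days to find B-27 minus antioxidants. Both genotypes must go into it on day 5 for the main figure, because the rich supplement on the sheet could cover up a loss of reserve. Day 12 may catch the deficit in the microRNA half, but the Ngn2-only half could need until day 20, so I'll hold back plates for then. Given the conflicting results elsewhere, I'll verify the medium's effect here by feeding a matched set complete B-27, with everything else identical.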